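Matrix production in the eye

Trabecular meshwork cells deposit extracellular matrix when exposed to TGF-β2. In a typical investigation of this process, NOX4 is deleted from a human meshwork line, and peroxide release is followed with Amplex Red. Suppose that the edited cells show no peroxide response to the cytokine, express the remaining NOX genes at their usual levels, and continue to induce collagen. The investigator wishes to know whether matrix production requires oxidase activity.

A preserved phenotype argues against oxidase involvement only when output is demonstrably suppressed. Neither a missing response nor stable paralogue expression establishes this. NOX1 activity depends on partner proteins, and NOX4-deficient cells can have elevated basal peroxide, sustained by an unchanged amount of NOX1 alongside increased p22phox. Whether the extra p22phox causes this activity is unsettled.

The decisive comparison is therefore between absolute rates. Divide the H₂O₂ formed by milligrams of protein and hours of collection, for parental and edited cultures with and without cytokine. Scaling each line to its own vehicle would erase any baseline difference.

Where edited cultures remain high, measure p22phox, NOXO1, NOXA1, RAC1 and the NOX2 partners, confirming changes by immunoblot. Then deplete the candidate oxidase with siRNA, since stable double knockouts may be difficult to obtain. A fall in both peroxide and collagen induction supports compensation. Single and combined knockdowns in unedited cells distinguish redundancy from adaptation to editing.

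This behaviour is known from liver stellate cells, and reports are inconsistent, so it must be tested directly in each tissue.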